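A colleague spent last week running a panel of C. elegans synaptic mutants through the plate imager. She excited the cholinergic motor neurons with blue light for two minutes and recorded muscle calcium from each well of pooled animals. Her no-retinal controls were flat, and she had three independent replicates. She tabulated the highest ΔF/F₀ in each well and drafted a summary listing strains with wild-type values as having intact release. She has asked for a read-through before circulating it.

Ranking strains by maximum response is the customary analysis, but that maximum does not reliably track release. Animals with badly impaired vesicle loading or priming can match wild type, probably through increased muscle excitability. The "intact" category may thus contain severe defects.

Fortunately, her recordings are long enough to reanalyse. She should correct for the blue-light offset, divide each well's ΔF(t) by its peak ΔF, and plot each mutant's difference from wild type. A curve that turns negative beyond roughly 20–25 seconds shows premature fatigue, presumably from depletion of usable vesicles.

She should then add a column for the mean normalised signal at 90–120 seconds. The window can be adjusted using pilot controls, but must be fixed before the panel is scored. Because this summary measure is untested, fresh wild-type and known fatiguing controls should confirm it.

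The existing column should stay, alongside time to peak, to catch small or delayed responses. Strains with low late values should be described as fatiguing, with no mechanism assigned, because loading defects can resemble recycling defects.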